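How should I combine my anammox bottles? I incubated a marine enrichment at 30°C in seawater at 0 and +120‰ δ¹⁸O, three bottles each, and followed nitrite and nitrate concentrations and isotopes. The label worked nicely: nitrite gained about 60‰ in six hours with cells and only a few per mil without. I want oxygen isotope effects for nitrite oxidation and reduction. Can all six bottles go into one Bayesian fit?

Your nitrite takes up label far faster with cells, which signals rapid biological exchange with water. Any exchange your model misses can leak into the fitted effects, increasingly so in heavier water. One joint fit would bury that bias.

Add triplicates near +25 and +55‰ to tell trend from scatter, and repeat the end levels if you use fresh biomass. Model exchange as k(δwater + εeq − δnitrite), with εeq about 12‰ and k the measured abiotic rate plus a fitted biological one. Allow either sign for the effects and check that posteriors move from priors.

Above all, fit each bottle alone and plot every estimate against water δ¹⁸O. Include the combined nitrate term, E = ⅔εoxidation + ⅓εwater, which can be precise yet biased. True effects are independent of the water, so pool only if the plots are flat.

Otherwise, refit at several fixed, shared k values and report leftover drift as model uncertainty. For ocean work, favour the unlabelled estimates and test the whole range. Evidence here is limited, and those estimates aren't proven unbiased.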